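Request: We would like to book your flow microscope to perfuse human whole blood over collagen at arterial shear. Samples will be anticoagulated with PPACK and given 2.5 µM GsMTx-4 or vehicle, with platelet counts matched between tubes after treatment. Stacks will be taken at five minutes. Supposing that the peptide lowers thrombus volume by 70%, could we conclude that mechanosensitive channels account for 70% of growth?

Reply: A referee might first ask whether treated tubes simply hold fewer platelets, but your matched counts cover that. The harder step is going from what a drug abolishes to what its target supplies. The two differ whenever the drug also alters something else upstream of the measurement. Neuroscientists find that blocking N-type calcium channels can even raise dendritic calcium, because linked potassium channels open less and the spike broadens. They block the potassium channels first, then retest.

In your blood the extra effect runs the other way. GsMTx-4 at 2.5 µM suppresses calcium responses through P2X1 by about 40%, and this ATP-gated channel encourages thrombus growth. Your 70% could therefore overstate mechanosensing.

Please book two more runs per donor, one with 1 µM NF449 to block P2X1 completely and one with NF449 plus GsMTx-4. If the combination gives smaller thrombi than NF449 alone, the peptide acts beyond P2X1. Report that reduction, with its denominator, as the P2X1-independent, GsMTx-4-sensitive component.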